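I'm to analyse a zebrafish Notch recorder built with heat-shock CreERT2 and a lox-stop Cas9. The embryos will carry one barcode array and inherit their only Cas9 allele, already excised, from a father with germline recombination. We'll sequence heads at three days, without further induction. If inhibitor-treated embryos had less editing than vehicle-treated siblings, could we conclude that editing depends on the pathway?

This recorder normally relies on a short treatment reaching every cell, and cells that escape such treatments pass for nonresponders. One heat shock, or three spaced ones, leaves most barcodes intact, probably because little recombination occurs each time. That is why people give an early shock and 16 thermocycler pulses in 4-OHT.

But escape requires a stop cassette that is still waiting to be removed. Ours was lost before fertilization, so every cell inherits unlocked Cas9, and pulses would have nothing to excise.

I can read the comparison normally. I'll keep the inhibitor on throughout, sequence both groups, and take a reproducible drop in healthy embryos as evidence of pathway-dependent editing.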